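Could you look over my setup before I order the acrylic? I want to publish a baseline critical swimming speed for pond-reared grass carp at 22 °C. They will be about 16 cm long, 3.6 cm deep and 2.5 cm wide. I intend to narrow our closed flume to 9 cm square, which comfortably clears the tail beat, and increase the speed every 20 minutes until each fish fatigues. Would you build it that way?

Grass carp of this size reach a critical speed nearly a quarter lower when they occupy 9% of the section than when they occupy 2%. Yours would occupy almost 9%. Neither tail clearance nor staying below the conventional 10% prevents the loss, and the Bell–Terhune correction leaves about four fifths of it in place. I would build it as follows.

1. Calculate body area as π × depth × width / 4, which gives about 7.1 cm².
2. Divide by 0.02 to get roughly 355 cm². A 19 cm square will do, and this is the change that matters most.
3. Make it 96 cm long, or six body lengths. Straighten the flow, confirm that it is even, and calibrate it.
4. Allow about four and a half times the pump flow you had planned.

If that flow is available only occasionally, try a 13 cm square of the same length, calibrated separately. Randomly allocate size-matched fish to the two sections under one temperature and protocol. Adopt the smaller if the confidence interval for the difference in corrected speed rules out any gap you care about. Until then, collect your baseline in the 19 cm section.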